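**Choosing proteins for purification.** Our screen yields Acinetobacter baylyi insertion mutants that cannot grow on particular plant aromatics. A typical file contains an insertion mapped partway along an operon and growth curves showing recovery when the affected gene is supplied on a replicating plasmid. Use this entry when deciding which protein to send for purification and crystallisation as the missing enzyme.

1. Quantify downstream RNA in the rescued cultures, alongside parent, mutant and empty vector. The plasmid may revive silenced neighbours in every independent clone, making you purify the wrong protein.
2. Amplify across the locus from outside the cloned sequence, and across vector-chromosome junctions. These reactions detect repair and integration, the suspected but unconfirmed causes.
3. Submit the protein if growth recovers while downstream genes remain off, because it then suffices for rescue.
4. If their expression returns, first test them without the candidate, because rescue has only implicated the operon.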